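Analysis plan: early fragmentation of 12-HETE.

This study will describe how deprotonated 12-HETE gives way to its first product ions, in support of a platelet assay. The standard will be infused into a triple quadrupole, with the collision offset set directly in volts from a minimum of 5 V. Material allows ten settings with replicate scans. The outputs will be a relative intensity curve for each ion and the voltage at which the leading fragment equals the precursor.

Space the settings closely from the minimum upward, using 5, 7, 9, 11, 13, 15, 18, 22, 28 and 35 V, and include them all in the fits.

Low settings can be redundant on a Q Exactive HF, where lipid mediator spectra are often constant below a normalized collision energy of about 18. This study sets voltages directly on a triple quadrupole, so that threshold does not carry over and justifies no exclusions. We will inspect residuals as usual and interpolate the crossover if measured points bracket it.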